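A whole cluster of antibiotic genes can be missing from the assembled genome of a GC-rich bacterium that carries it. Assemblers that start from short reads inherit their gaps, possibly caused by library bias or collapsed repeats. Assembling long reads independently can bring the cluster back.

The general point is that a route of recovery can consistently miss certain sequences, and it takes a different route to expose the loss.

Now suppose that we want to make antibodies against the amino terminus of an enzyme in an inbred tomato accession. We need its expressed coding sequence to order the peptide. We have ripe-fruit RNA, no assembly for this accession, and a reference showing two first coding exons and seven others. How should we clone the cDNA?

Our route of recovery is a primer pair, and the overlooked cluster would be a transcript that this pair copies poorly. Its competitor would fill our plates, and we could raise antibodies against an amino terminus that the fruit scarcely makes.

Even in a homozygous plant, the primer can dictate the commonest clone when duplicated first exons bring different 5′ untranslated regions. So begin with two non-overlapping forward primers there, run separately against one reverse primer, and read about twelve clones from each. If they differ, sequence the genomic locus to place each form. Then use 5′ RACE, which reads outward from a shared exon, to learn which predominates before ordering the peptide.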